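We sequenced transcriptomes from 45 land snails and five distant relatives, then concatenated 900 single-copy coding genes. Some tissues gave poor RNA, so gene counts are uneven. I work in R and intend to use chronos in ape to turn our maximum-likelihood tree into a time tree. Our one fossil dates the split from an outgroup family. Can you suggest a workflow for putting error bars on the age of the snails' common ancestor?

The standard route is to bootstrap the supermatrix and date each replicate, but those error bars leave out how the supermatrix was made. Like treePL, chronos uses penalized likelihood to convert branch lengths into time. Your treatment of divergent relatives and sparse transcriptomes can change the ratio of ingroup depth to calibration depth, moving the date substantially on an unchanged topology.

I would align the genes once as nucleotides and once with a codon-aware program. From each, make three matrices requiring about 15%, 50% and 80% of genes per animal, adjusting the cutoffs to keep both key nodes represented. Hold the fossil constant, and give each matrix its own branch lengths, cross-validated lambda and dated bootstraps.

Should the error bars disagree, compare depth ratios, look over outgroup alignments and long terminal branches, and test single changes on a common set of animals. Next, try alternative fossil ages and clock models on the cleanest, youngest and oldest versions. Show every interval, and present the overall span as your sensitivity range.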